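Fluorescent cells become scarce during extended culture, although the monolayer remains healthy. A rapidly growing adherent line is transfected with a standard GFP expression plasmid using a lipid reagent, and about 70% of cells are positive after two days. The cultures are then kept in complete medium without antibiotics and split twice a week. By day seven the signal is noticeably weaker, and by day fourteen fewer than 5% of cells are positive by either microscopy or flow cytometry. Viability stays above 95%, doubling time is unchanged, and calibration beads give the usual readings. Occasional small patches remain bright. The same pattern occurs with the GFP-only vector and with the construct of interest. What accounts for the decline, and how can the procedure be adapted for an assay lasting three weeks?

The decline is the normal course of transient transfection. A standard plasmid does not replicate in most lines, so it is diluted at each division, with degradation and silencing adding to the loss. Healthy growth and the matching GFP-only result argue against construct toxicity. The bright patches are probably rare clones that have integrated the plasmid.

For a three-week assay, the best approach is a stable pool. Check that the plasmid carries a mammalian resistance marker, then run a kill curve on untransfected cells. Typical ranges are 0.5 to 5 µg/mL for puromycin, 2 to 10 µg/mL for blasticidin and 400 to 1,000 µg/mL for G418. Linearise the plasmid in its bacterial backbone, transfect, and split into selection after 48 hours. Replace the medium every two to three days until an untransfected control has died and resistant colonies have grown, usually two to three weeks.

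Pool many colonies and sort for GFP, since resistance does not guarantee expression. Make the GFP-only pool in parallel, freeze early stocks, and maintain both at about half the selection dose. Before the real assay, follow expression weekly by flow under assay conditions. If it still fades, promoter silencing is likely, and EF1α or CAG often holds up better than CMV. Linking the marker to the construct through an IRES or 2A peptide also helps.

If recloning is acceptable, piggyBac or Sleeping Beauty integrates far more efficiently and suits a line that transfects this well, often giving pools in one to two weeks. Lentivirus is preferable if the work will extend to poorly transfectable cells, and a doxycycline-inducible version is useful when expression must start on a defined day. Repeated transfection is a last resort because expression fluctuates and each round stresses the cells.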